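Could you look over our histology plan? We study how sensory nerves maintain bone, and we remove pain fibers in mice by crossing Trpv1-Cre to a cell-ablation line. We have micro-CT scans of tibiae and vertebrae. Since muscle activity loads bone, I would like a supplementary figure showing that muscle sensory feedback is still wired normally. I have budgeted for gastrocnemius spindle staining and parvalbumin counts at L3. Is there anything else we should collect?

Yes, collect the trunk. Proprioceptors are molecularly specialized by target, and embryonic Trpv1 expression lets your driver reach some that supply back muscles. These are scarce at L3, so both planned measurements could look normal despite lost feedback around those vertebrae.

In mutants and littermates, count parvalbumin/Runx3 neurons at T6-T9 separately from L3. Count total innervated spindles in matched erector spinae regions using VGLUT1 and neurofilament. Finally, compare VGLUT1 boutons on ChAT-positive neurons in the median (back) and lateral (limb) motor columns. Call proprioceptors spared only if the back measures hold up too.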